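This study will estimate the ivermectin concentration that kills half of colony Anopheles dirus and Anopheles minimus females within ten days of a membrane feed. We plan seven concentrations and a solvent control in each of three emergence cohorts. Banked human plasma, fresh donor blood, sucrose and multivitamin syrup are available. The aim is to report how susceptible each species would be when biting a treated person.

Only fresh whole-blood feeds will enter the analysis. Plasma makes ivermectin look weaker in An. dirus and stronger in An. minimus, so no shared adjustment is valid.

Adults will receive 5% multivitamin syrup with 5% sucrose for 48 hours after emergence, then 10% sucrose, because longer supplementation inflates the An. dirus LC50. We will estimate LC50, slope and baseline mortality separately by species. Since the survival gain from early vitamins is tentative, we will compare baseline mortality and LC50 with those of sucrose-only females from the same cohort.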